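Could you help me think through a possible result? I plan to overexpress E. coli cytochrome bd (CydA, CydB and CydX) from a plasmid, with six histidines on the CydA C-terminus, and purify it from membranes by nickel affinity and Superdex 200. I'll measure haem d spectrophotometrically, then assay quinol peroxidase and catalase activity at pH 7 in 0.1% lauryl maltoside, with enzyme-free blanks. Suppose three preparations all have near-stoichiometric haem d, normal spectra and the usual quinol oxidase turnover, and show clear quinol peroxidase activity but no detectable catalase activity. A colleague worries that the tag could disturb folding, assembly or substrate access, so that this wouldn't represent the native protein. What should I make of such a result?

It helps to follow the enzyme from membrane to cuvette. It folds, acquires its haems and assembles with the tag already attached. If six histidines seriously disturbed that process, you would expect missing haem d, altered spectra or slow oxidase turnover, and you see none of these. To explain your result, the tag would have to abolish catalase activity while sparing oxygen reduction, quinol binding and peroxide reduction. A short terminal extension is very unlikely to be that selective, especially since your peroxidase result shows that peroxide reaches a working catalytic site.

The enzyme then spends hours in detergent, meets imidazole on the nickel column and loses some lipid and quinone. Gel filtration removes the imidazole, and lauryl maltoside is a mild detergent. Normal spectra and turnover after all this indicate that it arrives at the assay intact. An activity that needs a membrane partner could have been lost, but that possibility only limits how far you extend the result to cells.

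Finally, it meets peroxide, which at high concentrations can gradually damage haem. To hide a real catalase activity, that damage would have to be almost immediate, which is unlikely given the clear peroxidase turnover at comparable peroxide levels. Use initial rates, and leave quinol out of the catalase assay so that the enzyme cannot consume any oxygen it releases. Run the peroxidase assay anaerobically so that oxidase turnover does not contribute.

I would take the result at face value: purified cytochrome bd is a quinol peroxidase with no detectable catalase activity at pH 7 under your conditions. Report the catalase result as an upper limit on turnover, using a little added catalase to establish sensitivity. The tag is not a good reason to doubt it, and you do not need an untagged preparation to draw that conclusion.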